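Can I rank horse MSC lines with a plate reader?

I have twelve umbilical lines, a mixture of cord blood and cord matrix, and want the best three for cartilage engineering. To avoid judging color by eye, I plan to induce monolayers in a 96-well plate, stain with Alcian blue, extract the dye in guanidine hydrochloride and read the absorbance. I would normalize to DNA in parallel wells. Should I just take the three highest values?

Ranking extracted dye is common, but extraction pools stain from inside cells with stain from deposited matrix, and dividing by DNA cannot separate them again. That matters with your sources. Their monolayers look similarly blue by eye, with intracellular stain in cord matrix cultures and extracellular stain in cord blood cultures. In 3D, cord blood cells make abundant cartilage matrix and cord matrix cells make little.

Before extracting, photograph the wells at 20× with phase contrast and record the stain's location. Whether location predicts an individual line's capacity is unsettled, so get your ranking from sponges.

Pipette 500,000 cells in 20 µl onto each 5 × 2 mm type I/III collagen sponge. After 1 hour at 37 °C, add incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, omitting the factors from controls. After 28 days at 21% oxygen, assess safranin O and type II collagen protein, supported by Col2a1, Acan and Sox9 mRNA. Take the three lines that build the most cartilage matrix there, whatever their absorbance rank.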